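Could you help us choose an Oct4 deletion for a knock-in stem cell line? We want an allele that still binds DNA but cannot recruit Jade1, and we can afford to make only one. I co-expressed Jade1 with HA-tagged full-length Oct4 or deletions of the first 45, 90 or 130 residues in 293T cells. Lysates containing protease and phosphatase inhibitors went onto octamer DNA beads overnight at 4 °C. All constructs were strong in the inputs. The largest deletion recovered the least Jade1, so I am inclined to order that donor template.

Hold the order until you know that this construct survives the pull-down. N-terminally deleted Oct4 can degrade selectively in cold lysate, and ordinary cocktails inhibit the proteasome poorly. Your inputs were taken too early to reveal that, so you could build a line around a protein that recruits Jade1 perfectly well.

1. Protect every sample, as this matters most. Make new lysates with your current inhibitors plus fresh MG-132 at 20 µg/mL, about 42 µM, using a 1:500 dilution of a 10 mg/mL DMSO stock. Include the controls, and supplement dilution and binding buffers to match.

2. Check the protection. The supporting evidence is sparse and the minimum dose is unknown, so pilot MG-132 against DMSO alone. Blot whole reactions, including beads, for HA and Jade1 at the start and finish.

3. Divide each final signal by its starting signal. Proceed when this is near one for every construct and Jade1. Otherwise, shorten binding or adjust the inhibitors. Arithmetic cannot compensate for a bait that is mostly gone.

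4. Switch to the MORE element, where Oct4 binds as a dimer and recruits Jade1 better than on the octamer. Bind for four hours at 4 °C in 100 mM KCl, then wash three times at the same salt concentration.

5. Measure Jade1 in each input. Full-length Oct4 can depress co-expressed Jade1, making deletions look better by comparison. If levels are far apart, express Jade1 separately and add equal portions.

6. Calculate recruitment as bound Jade1 divided by input Jade1, minus the same ratio from a sample without Oct4. Compare constructs at similar bait recovery.

Choose a deletion only if it survives, binds the DNA and still recruits poorly. If all three recruit well once protected, none is the allele you want. Bear in mind that MG-132 added at lysis cannot replace protein already lost in cells. It also inhibits calpains and some cathepsins, so a rescue would not identify the protease responsible.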